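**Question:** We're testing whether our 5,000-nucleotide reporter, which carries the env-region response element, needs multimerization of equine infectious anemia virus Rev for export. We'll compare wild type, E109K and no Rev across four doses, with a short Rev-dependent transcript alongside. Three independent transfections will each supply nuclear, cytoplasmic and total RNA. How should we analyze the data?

**Best answer:** The usual fear is that excess Rev will mask a defect, but your dose series addresses that.

You're also letting one intervention stand for one lost function, which inflates that function's importance if something else necessary goes too. Washing lipids out of brain tissue also swells it, probably exaggerating their share of MRI contrast. Rev has such a case in L95D, which loses nuclear localization and fails whether or not multimerization matters.

Your mutant, though, is E109K. It localizes normally and retains binding to the response element and the export receptor CRM1. Although mild, it shows a clear defect on RNAs of about your length.

Analyze as usual. Plot cytoplasmic RNA against dose, with no Rev as baseline and each transfection as a replicate. Show nuclear and total RNA alongside, and compare mutant with wild type for each transcript. A deficit clearly larger than the short control's supports dependence for this reporter.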